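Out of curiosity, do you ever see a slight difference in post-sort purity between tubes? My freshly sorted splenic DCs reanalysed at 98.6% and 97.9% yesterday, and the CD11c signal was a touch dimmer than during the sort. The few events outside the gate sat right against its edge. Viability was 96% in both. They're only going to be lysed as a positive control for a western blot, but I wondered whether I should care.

Small differences like that are normal, and you don't need to care about this one. Both 98.6% and 97.9% are good purities, and a gap of 0.7 percentage points is about what you could get by rerunning the same tube, especially if you only recorded a thousand or so events.

The slightly dimmer CD11c is also expected. Fluorochromes bleach a little going through the lasers, and some antibody comes off or is internalised while the cells wait. That nudges cells that were just inside the gate to just outside it, which fits your stray events sitting against the edge. They are most likely DCs too, so your true purity is probably a little higher than reported. Real contamination would usually appear as a separate population well away from the gate.

With 96% viability, these are more than good enough for a western positive control, so go ahead. If you haven't lysed them yet, wash them in cold protein-free PBS first, because serum or BSA from the collection tube can inflate your protein assay and distort the lane around 66 kDa. Sorted pellets are easy to lose, so leave a few microlitres behind when aspirating. Lyse in a small volume with protease inhibitors and freeze single-use aliquots at minus 80°C, so that one sort covers several blots.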